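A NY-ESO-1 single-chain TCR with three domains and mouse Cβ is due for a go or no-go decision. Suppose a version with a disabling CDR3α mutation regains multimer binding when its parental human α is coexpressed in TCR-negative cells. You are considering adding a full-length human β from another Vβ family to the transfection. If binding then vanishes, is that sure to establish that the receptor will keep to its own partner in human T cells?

No. Adding β is worthwhile, because it can remove most mispairing with human α, and leaving it out can make you discard a usable receptor. However, a construct whose hybrids lose multimer binding under competition can still form functional hybrids in primary T cells overexpressing parental α.

Run the wells with and without β together. If binding vanishes, express the mutant with parental α in primary T cells, substituting Cα for background. Measure multimer binding and responses to pulsed peptide and processed antigen. Retain the receptor, but withhold approval until those results are in.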